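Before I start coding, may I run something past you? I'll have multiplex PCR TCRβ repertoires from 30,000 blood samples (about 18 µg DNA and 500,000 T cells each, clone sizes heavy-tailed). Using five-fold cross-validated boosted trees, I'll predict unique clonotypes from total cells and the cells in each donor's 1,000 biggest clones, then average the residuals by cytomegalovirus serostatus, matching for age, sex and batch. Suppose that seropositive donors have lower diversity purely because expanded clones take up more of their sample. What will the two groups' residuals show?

A residual measures whatever diversity the two predictors leave unexplained. Total cells minus cells in the top 1,000 clones gives the number available to form all other clonotypes. At this depth most of those clonotypes are seen only once or a few times, so richness should track that remainder closely. If cytomegalovirus expansions displace 50,000 such cells, the model sees the displacement and lowers its prediction accordingly.

The main risk is that the cutoff is arbitrary, and donors with equal predictor values could differ below it. Extra expansion beyond rank 1,000 in seropositive donors would push their residuals negative, while expansion concentrated in fewer clones than in comparable seronegative donors would push them positive. Matching would cancel neither. However, a clone at rank 1,000 probably contains roughly ten cells, whereas dominant cytomegalovirus clones can contain thousands. Even 500 additional five-cell clones would cost only about 2,000 clonotypes, under 1% of a roughly 300,000-clonotype sample. A large offset would require widespread reshaping of the small clones, which is unlikely for an expansion dominated by the largest ones.

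Pooled training could also hide a separate viral effect, because top-clone abundance partly identifies serostatus. That limits causal interpretation of real data, but under the stated supposition there is no separate effect to hide.

Both groups' mean residuals should therefore lie close to zero, with largely overlapping distributions, despite lower raw diversity in seropositive donors. With 30,000 samples a slight offset may be statistically detectable, but it should be small beside the original gap.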